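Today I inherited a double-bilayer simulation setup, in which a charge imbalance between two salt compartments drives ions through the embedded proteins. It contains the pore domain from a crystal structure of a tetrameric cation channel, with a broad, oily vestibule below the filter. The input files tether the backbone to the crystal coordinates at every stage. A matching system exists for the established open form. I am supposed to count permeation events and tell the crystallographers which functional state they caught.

A quick count could label a closed pore as open. Tethered helices cannot make the small inward movement that may be needed to drive water out, so the vestibule stays wet and ions pass. Generating voltage with two compartments changes nothing about that.

I should keep the tethers only for the first 50 ns or so, while water enters. Then they all come off, in both systems. With zero charge imbalance, I will wait 200 ns or longer for vestibule hydration, helix spacing, lining side chains and hinge hydrogen bonds to settle.

Only then will I set the imbalance to give about 300 mV in 1 M KCl and collect five or more untethered microsecond runs. I will compare I = Ne/t, for N net passages in time t, between channels experiencing the same polarity.

Much less water together with much less current than the open form would mean that the relaxed pore does not conduct, provided it tightens slightly, reproducibly and without damage while the control stays wide. Few channels have been examined this way, so a tethered repeat will show how much release matters for ours.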